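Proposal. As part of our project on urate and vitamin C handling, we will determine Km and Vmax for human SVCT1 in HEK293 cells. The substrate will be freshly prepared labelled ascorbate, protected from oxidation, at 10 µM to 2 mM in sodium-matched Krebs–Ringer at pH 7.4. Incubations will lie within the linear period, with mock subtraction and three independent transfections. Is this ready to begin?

Review. A transport series reaching millimolar levels raises the question of whether the medium can hold the substrate. When it can't, people may truncate the curve because a more suitable pH is presumed to ruin activity. That would be a mistake with urate on this same transporter: five-minute uptake is, unexpectedly, about as good at pH 10 as at pH 7.4, so a successful tracer comparison opens up the higher concentrations.

There is only something to gain, however, when solubility limits the range. Your substrate is ascorbate, which dissolves at neutral pH far beyond 2 mM, so there is no ceiling to escape and no reason for an alkaline pilot.

Proceed at pH 7.4 as written. Fit the mock-subtracted rates from each transfection to the Michaelis–Menten equation, and report the constants with their uncertainty.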